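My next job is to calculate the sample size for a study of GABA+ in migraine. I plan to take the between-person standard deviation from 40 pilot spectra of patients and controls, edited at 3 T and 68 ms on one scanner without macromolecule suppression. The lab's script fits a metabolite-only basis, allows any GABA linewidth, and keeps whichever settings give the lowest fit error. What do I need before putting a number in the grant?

A flexible peak can soak up signal that the model omits, so low fit error cannot prove that the right signal was measured. Here GABA could stretch over the 3.2 ppm feature. With at least one fitter, such clean-looking fits can track grey matter worse than ones leaving obvious peaks. Our script could be rewarding that behaviour, and my sample size scales with the variance it produces.

So I need a refit first. I'll include a macromolecule Gaussian at 3.0 ppm (two protons, 14 Hz full width at half maximum) and use its total with GABA. On the pilot's mean spectrum, I'll examine the components, baseline and residual from 2.8 to 3.4 ppm. If the peak still lies over 3.2 ppm, I'll limit its width in about 20 spectra from both groups. If the baseline swells into it, I'll try a stiffer setting.

Pure rescaling won't change the sample needed to detect a percentage difference. If ranks change or patients shift differently from controls, I'll refit all 40 with both faults removed, show both calculations, and base the grant on that refit.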